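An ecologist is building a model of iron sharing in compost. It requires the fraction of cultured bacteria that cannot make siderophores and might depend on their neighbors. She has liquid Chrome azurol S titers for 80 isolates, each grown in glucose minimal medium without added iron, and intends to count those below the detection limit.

A measured titer, T(i,c), depends on both isolate i and carbon source c. Capacity is at least the largest T over all substrates, so T(i,glucose) is only a lower bound. Counting glucose negatives can therefore inflate her fraction. Succinate alone has the same flaw, since either substrate can leave a strong producer nearly silent.

It follows that she should grow parallel cultures and calculate B(i) = max[T(i,glucose), T(i,succinate)], including benzoate where feasible. Her model should use the fraction with B below detection, treated as an upper bound because untested media may reveal more producers.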